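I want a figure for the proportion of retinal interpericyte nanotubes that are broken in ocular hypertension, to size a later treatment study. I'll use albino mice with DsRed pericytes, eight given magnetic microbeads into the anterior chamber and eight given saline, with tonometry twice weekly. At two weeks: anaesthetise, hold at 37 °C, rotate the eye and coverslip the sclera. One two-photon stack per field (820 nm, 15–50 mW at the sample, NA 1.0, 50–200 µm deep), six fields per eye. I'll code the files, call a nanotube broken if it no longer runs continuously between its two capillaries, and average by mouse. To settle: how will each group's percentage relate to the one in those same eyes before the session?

The percentages would rise during the session only if preparing or imaging the eye broke nanotubes. They are fine structures, so could the laser do that? Damage would require substantial absorption or prolonged exposure. Melanin is the main absorber of concern at 820 nm, and these albino eyes lack it. A power of 15–50 mW is ordinary for imaging in living tissue, scattering in the sclera reduces what reaches the focus, and each field receives just one stack. That exposure is unlikely to sever anything.

Rotating the eye and coverslipping the sclera leave the globe closed and the retina untouched, and the mouse stays warm with its circulation intact. A stack also lets me follow a nanotube that leaves one plane, so I won't mistake that for a break, and coding keeps my scoring even between groups.

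Each group's percentage should therefore be about what it was in those eyes before the session, within sampling error. I can use the group means and the variation between mice to size the treatment study.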